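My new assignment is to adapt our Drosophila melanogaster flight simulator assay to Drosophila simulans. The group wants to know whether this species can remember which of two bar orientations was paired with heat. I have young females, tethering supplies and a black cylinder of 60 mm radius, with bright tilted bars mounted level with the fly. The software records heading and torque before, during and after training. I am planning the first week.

A zero from this cylinder would tell me little about the species. Even melanogaster can show almost no memory for eye-level or lower patterns on black, despite telling them apart and turning away from heat. Neither behavior would reassure me about my layout.

The usual starting range is 10–20° above the eye's equator. For orientation I will try +20°, putting the centers 60 × tan(20°), or about 22 mm, above the eye. I must also level the heads under a scaled eyepiece, with the clamp oriented as in flight, because each degree of upward pitch costs about a degree of frontal elevation.

I should be cautious here. The orientation optimum is only a trend in melanogaster, and I cannot assume it holds in simulans. Week one will therefore go to separate groups at −20°, −10°, 0°, +10°, +20° and +30°. For each fly, I will subtract punished time from safe time in the unheated test and divide by total time. I will compare heights by Kruskal-Wallis test and retest the most promising in a new batch.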